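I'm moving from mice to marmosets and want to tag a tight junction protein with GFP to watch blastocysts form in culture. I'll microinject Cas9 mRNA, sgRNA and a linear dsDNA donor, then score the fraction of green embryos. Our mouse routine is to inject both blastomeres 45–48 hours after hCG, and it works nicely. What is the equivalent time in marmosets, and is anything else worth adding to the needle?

I would begin with zygotes showing two pronuclei. Converting your mouse timing assumes that the 2-cell benefit is shared across species, and cynomolgus macaques are a counterexample. Their knock-in rate is highest before cleavage, much poorer at two cells and poorest at four, so chasing the later primate genome activation backfires. That picture rests on sparse evidence, and marmosets could differ, but it is a more relevant starting point than the mouse.

For the needle, try CasRx mRNA (100 ng/µl) with three or four guides matched to marmoset POLQ transcripts (50 ng/µl each). This temporarily dampens microhomology-mediated end joining, giving homology-directed repair a better chance. Combine it with Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and your donor (100 ng/µl, arms around 800 bases), starting from the macaque volume of 1–3 pl.

Give part of every collection control guides, and repeat for three rounds or more. Verify knockdown with RT-qPCR, sequence both junctions and score green blastocysts against the total injected. Only move to cleavage stages if they outdo zygotes in your own parallel test.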